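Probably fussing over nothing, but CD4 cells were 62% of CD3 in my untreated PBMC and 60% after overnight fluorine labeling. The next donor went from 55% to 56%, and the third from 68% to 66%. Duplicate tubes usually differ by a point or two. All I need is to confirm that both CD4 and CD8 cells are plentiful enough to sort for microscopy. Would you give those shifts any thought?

No, I wouldn't. Shifts of two points down, one up and two down are about the same as the spread between your duplicates, and they have no bearing on whether you can sort enough cells. Go ahead.

Just read the CD8 percentage from its own gate if you stained for it, since the CD4-negative remainder includes some double-negative T cells. With your CD4 values, CD8 cells will probably be around 25 to 40% of CD3. If T cells make up half or more of your PBMC, five million live cells should contain upwards of 600,000 CD8 cells and more than a million CD4 cells. Even losing half during staining and sorting leaves enough for several slides at 50,000 to 100,000 cells each.

Collect into tubes coated with serum-containing medium, and settle the cells onto a small area of a poly-L-lysine coverslip so they're easy to find under the microscope.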